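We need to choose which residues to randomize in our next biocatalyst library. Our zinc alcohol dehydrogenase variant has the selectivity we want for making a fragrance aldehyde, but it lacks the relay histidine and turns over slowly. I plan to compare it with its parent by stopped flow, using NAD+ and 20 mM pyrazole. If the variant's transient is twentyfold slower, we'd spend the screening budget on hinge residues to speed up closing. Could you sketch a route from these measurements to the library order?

Put a second trap ahead of the order, because a slow pyrazole transient could send you to the hinge for a defect that lies elsewhere. With NAD+, the horse liver relay mutant H51Q has a limiting rate roughly 30 times lower with pyrazole than with trifluoroethanol. The delay is in a ligand-specific step of ternary complex formation, and saturating the trap doesn't remove it. Your enzyme lies outside that established case, so regard its pyrazole rate as unassigned.

First, put parent and variant under the same conditions. Start with 33 mM sodium sulfate and 0.25 mM EDTA, pH near 8, at 25 °C under nitrogen.

Next, collect two concentration grids per protein. Record absorbance at 293 nm for 2–20 mM pyrazole and 0.047–1.8 mM NAD+, with about 11 µM sites. Then vary NAD+ against 4–30 mM trifluoroethanol with 2 µM sites, recording fluorescence (excitation 290–295 nm, emission 320–340 nm). This comparison matters most to your budget.

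Fit the traces with an exponential plus a linear term, and extrapolate to limiting rates using a sequential equation for pyrazole and a ping-pong equation for trifluoroethanol. Follow with global fits placing the slow step on either side of trap binding. Throw out any model whose earlier steps need very different constants for each trap, since a ligand cannot affect a step that precedes its arrival. Estimate closure from the global fit of the fast trap's fluorescence, and quote it as model-dependent, because a scheme without prior closure can fit too.

Should both traps show the defect, run 0.06–0.28 mM caprate by fluorescence, as it need not deprotonate. A trap-specific problem will instead show up as a variant that largely catches up with its parent on changing ligand, which removes your reason for targeting the hinge. Hold the order now, and fund the hinge library only if the defect persists across all three traps.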